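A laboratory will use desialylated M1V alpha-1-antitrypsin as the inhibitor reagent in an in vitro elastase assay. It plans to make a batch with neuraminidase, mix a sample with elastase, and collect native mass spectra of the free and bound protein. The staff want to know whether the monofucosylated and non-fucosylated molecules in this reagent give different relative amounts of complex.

Question 1: When does neuraminidase treatment make this kind of comparison misleading, and does that apply here?

It misleads when a result from digested protein is used to describe native protein. Untreated monofucosylated M1V gives relatively more elastase complex than non-fucosylated M1V, and digestion erases the difference although the fucose remains attached. Here, however, the desialylated protein is itself the reagent. The staff will measure exactly the material they will use, so they need no untreated reference.

Question 2: How should they carry out the measurement?

They should digest with 1 unit of neuraminidase per 50 μg of protein in 100 mM sodium citrate, pH 5.5, overnight at 37°C. Next, they should exchange the protein into 200 mM ammonium acetate and add a substoichiometric dose of elastase, so that both free inhibitor and complex appear in the spectrum.

They should then pair peaks that differ only by one fucose, which adds 146 Da. Assignments deserve care, since any leftover sialic acid (291 Da) resembles two fucoses (292 Da). For each member of a pair, they divide complex intensity by free inhibitor intensity. Dividing the monofucosylated ratio by the non-fucosylated ratio gives F. Independent repeats at the same dose show how much F scatters.

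Question 3: How should they interpret and report the result?

An F above one by more than the scatter would mean that the fucosylated molecules give relatively more complex. For desialylated M1V, they should expect a value near one. Provided the scatter is smaller than any difference that matters to the assay, such a value would show that the two forms behave alike by this measure. It would be a valid description of their reagent, expressed as an intensity ratio and not a binding constant. They should proceed as planned and report F for the desialylated batch.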